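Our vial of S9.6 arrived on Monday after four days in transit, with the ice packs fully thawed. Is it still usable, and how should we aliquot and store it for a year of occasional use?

It is very likely fine. S9.6 is a mouse monoclonal IgG, and purified IgG usually tolerates a few days at ambient temperature. Unless the vial leaked or the liquid is cloudy, I would keep it. Email the supplier now with the lot number and a note of the delay, so that you can claim a replacement if it underperforms.

1. Spin the vial briefly and check the formulation on the datasheet. Keep it at 4 °C until you aliquot it, and mix by gentle flicking.

2. If it contains about 50% glycerol, store it at -20 °C. It will stay liquid, so two or three tubes are enough to guard against contamination.

3. If it is in PBS or a similar buffer without glycerol, divide it undiluted into single-experiment aliquots of at least 10 µL in low-binding screw-cap tubes. Freeze these at -80 °C, or in a -20 °C freezer without automatic defrosting. Alternatively, add an equal volume of sterile glycerol and store at -20 °C, remembering to label it with the halved concentration. If the datasheet says not to freeze it, follow that.

4. Keep a thawed aliquot at 4 °C rather than refreezing it. It should last about a month with 0.02% sodium azide, or a week or two without. Make working dilutions fresh.

Before using it on anything precious, run a dot blot with a twofold dilution series of genomic DNA, from about 500 ng down to 30 ng, alongside the same samples treated with RNase H. A synthetic RNA:DNA hybrid is an even better positive control if you have one. Start with the antibody at 0.5 to 1 µg/mL. A graded signal that largely disappears with RNase H means you can go ahead.

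Save that image and freeze some aliquots of the test material. If an experiment looks weak in nine months, repeating the blot will tell you whether the antibody or the new sample is responsible.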